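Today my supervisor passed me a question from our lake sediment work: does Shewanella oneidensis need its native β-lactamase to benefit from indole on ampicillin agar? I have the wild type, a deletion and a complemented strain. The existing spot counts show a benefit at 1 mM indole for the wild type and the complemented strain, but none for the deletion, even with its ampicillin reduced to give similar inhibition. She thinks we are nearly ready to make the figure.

The complementation is reassuring, but it only ties the difference at 1 mM to this gene. Putting the gene back would also reverse a shift in the amount of indole needed. Some sensitive mutants need more than their parent and others less. That knowledge is qualitative and mostly from Pseudomonas, so I cannot predict Shewanella's behaviour.

The figure therefore needs indole concentration on its horizontal axis. Keeping each strain's adjusted ampicillin dose, I will run 0, 0.1, 0.25, 0.5 and 1 mM alongside ampicillin-free partners, sealing each concentration separately against vapour transfer. If the deletion stays unresponsive, I will widen this to 0.05 and, growth permitting, 2 mM, and bracket the ampicillin dose.

For the vertical axis, I will use 24-hour counts to calculate the log10 drop caused by ampicillin without indole, minus the drop at each indole level. Blank spots give only detection limits. Stray colonies could be resistant, so I will regrow them without either compound and retest.

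One reproducibly protective dose means the enzyme is not strictly needed. Only flatness throughout the tolerated range, corrected by complementation, supports needing it there.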